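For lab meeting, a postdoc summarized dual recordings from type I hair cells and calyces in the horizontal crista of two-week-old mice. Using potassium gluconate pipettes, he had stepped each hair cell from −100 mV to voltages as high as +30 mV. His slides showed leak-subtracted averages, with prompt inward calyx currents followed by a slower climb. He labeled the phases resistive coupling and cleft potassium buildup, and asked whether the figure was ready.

A potassium pipette can evoke both phases after losing its seal, because positive commands drive K+ directly onto the calyx. His labels are therefore premature, and leak subtraction has hidden the best evidence.

He should retrieve the matching raw hair cell sweeps and retain only blocks showing membrane charging transients and voltage-gated currents. A purely ohmic trace disqualifies a block. Two calyx findings would reinforce that verdict: mirror-image on and off jumps, and slow kinetics matching the relaxation after a +10 mV step delivered to the calyx. He can then rebuild the figure from intact pairs.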